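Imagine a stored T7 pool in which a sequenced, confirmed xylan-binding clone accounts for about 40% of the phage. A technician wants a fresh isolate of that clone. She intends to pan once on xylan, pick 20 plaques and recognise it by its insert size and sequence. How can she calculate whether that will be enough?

Each plaque comes from one phage. If the binder's share is f, then n random picks all miss it with probability (1 − f)ⁿ. That probability stays high for rare clones: a fucose binder starting at one in 10⁸ needs six or more rounds on mucin to reach about 10%. Here, f is already 0.4. Even with no enrichment, 20 picks should give about eight copies, and the chance of none is 0.6²⁰, below one in 25,000. She should go ahead with one round and 20 plaques, then confirm the isolate by sequencing.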